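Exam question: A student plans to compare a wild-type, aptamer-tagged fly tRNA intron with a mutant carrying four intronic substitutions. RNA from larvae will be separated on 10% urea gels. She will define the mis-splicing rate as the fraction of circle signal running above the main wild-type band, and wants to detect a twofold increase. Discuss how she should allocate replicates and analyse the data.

Model answer: Her measure assigns an identity to a product from its mobility alone. Mobility reflects conformation and chemistry as well as length, and any such contribution is systematic. Replication would narrow the error bars around it without revealing its source.

Here the mutant circle contains four different bases and may retain a different fold in urea. If it is slowed, nearly all its signal could count as mis-spliced despite accurate cutting. An upper band in wild type could also create a false baseline rate.

A few substitutions can reproducibly slow such a circle without altering the junction, and one junction sequence can be shared by a doublet. Shape or modification is the likely, but unconfirmed, reason. She should therefore begin by sequencing divergent RT-PCR products from each excised circle band of both genotypes. Only bands with changed boundaries may count as mis-spliced. She can then estimate their variance from about three independent larval collections and set the sample size. If all junctions match, she should report no detected change in splice sites, offering conformation or modification as possible explanations for any shift.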